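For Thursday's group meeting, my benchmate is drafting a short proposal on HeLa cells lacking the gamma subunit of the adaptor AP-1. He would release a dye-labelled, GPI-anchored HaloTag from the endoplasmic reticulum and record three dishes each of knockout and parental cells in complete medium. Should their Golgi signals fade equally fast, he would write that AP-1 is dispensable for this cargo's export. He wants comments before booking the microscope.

Timing Golgi decay in intact cells is standard, but it overlooks this dependence. AP-1 knockout HeLa cells release GPI-anchored cargo at nearly normal speed while producing many mixed-cargo tubules. Without microtubules, they need roughly 1.5 to 2 times the control exit time.

He should add dishes of both lines kept in 10 µM nocodazole from four hours before release, verify that parental cells still export, and compare half-times from peak under each condition. If the defect increases or tubules are excessive, he should replace "dispensable" with both results and investigate sorting.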